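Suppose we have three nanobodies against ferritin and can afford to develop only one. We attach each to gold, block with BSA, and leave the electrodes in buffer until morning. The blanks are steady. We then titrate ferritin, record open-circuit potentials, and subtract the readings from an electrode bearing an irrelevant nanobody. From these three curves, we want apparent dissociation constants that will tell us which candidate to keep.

Plot the control by itself before fitting anything. Proteins can shift its potential despite BSA, even if they rinse away, and buffer blanks cannot show this. Subtraction then builds that shift into your affinities. If the control moves beyond blank scatter, repeat the titrations with all electrodes stored overnight at 4 °C in 10 nM lysozyme in 1× PBS. This remedy has had only narrow testing, so confirm that the control now stays flat across the ferritin range and that the sensors still respond. Then rank your candidates.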